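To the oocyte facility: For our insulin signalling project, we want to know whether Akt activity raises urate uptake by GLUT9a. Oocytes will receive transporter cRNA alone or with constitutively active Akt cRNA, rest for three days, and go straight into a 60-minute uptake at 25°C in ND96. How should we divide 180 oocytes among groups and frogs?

Before allocating them, I considered whether you were borrowing the host cell's response to a hormone, since a routine bath can keep such a response too small to see. With insulin acting on the oocyte's own receptor, even ND96's 2 mM K⁺ can conceal a severalfold stimulation, probably by restraining signalling. That would call for extra groups in K⁺-free medium.

However, your kinase is made already active, and you add no hormone. There is no receptor response to potentiate, so ND96 is a sensible choice, though a negative result would need caution because K⁺ may also affect the transporter itself.

Use three frogs, with 60 oocytes from each. Divide each batch into four groups of 15: water, Akt alone, GLUT9a alone, and both. Subtract the matching background from each transporter group, and compare uptake with and without Akt within each frog, treating frogs as your replicates.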